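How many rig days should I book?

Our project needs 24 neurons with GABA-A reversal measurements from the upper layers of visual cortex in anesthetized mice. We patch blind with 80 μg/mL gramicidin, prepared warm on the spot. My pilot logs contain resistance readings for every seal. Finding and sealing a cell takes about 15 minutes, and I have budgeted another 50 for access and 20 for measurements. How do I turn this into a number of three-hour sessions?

Your logs trace pores accumulating in each patch, which with this mixture gives usable access within about 10 minutes. Seals still over 100 MΩ then reportedly never deliver, so abandon them at that point and save 40 minutes apiece. Your present budget would overbook both days and mice.

Let p be the fraction of pilot seals that met this deadline and gave data. An attempt averages roughly 15 + 10 + 20p minutes, so book about 24 × (25 + 20p) / (180p) sessions, plus some slack. The cutoff has not been formally tested, so check your logs for late successes.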